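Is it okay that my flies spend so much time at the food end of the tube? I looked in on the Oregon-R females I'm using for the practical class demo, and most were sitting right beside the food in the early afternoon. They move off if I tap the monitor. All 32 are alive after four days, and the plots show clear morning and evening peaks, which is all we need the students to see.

Yes, that's normal. Flies rest in the early afternoon and tend to settle near the food, and females also feed and lay eggs there. With all 32 alive, responding to a tap and showing both peaks, your demo is working.

To keep it that way until the class:

1. Avoid tapping the monitor or opening the incubator, especially during the dark period.
2. If the females are mated, check for larvae, which can churn up the food and trigger false counts. Move the flies to fresh tubes if you see any, or if the food is drying out. Tubes with 5% sucrose and 2% agar largely avoid the larval problem.
3. Save the current plots as a backup. The afternoon dip makes a good example of the siesta for the students.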